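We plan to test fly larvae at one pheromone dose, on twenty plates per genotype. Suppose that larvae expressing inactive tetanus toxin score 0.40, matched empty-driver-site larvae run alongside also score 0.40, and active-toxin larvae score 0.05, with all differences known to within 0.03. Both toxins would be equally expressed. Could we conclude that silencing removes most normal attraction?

Best answer: Your comparison leans on a control that carries a foreign protein. Such a control misleads when it shifts the outcome in the same direction as the treatment. Inactive toxin sometimes does, possibly through indirect toxicity, giving intermediate attraction that understates normal behavior.

That requires it to score below larvae expressing neither toxin. Yours would match them under identical conditions, with an interval tight enough to exclude any important shortfall.

So yes, you could. Use the inactive-toxin group as your comparator in the ordinary way, report normal attraction as about 0.40, and attribute the drop of 0.35, with its confidence interval, to synaptic block.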